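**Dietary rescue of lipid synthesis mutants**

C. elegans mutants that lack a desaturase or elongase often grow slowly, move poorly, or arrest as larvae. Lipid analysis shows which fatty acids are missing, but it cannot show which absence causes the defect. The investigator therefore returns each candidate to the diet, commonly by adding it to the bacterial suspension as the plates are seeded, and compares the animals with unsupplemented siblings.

Supply each candidate as its methyl ester. Added in this way, a free fatty acid may leave the phenotype unchanged even though its ester would rescue, so a relevant lipid is wrongly dismissed. Sodium salts probably share this weakness, because salt and acid are equivalent once buffered. Casting salts into agar with detergent and growing the lawn on top is a separate, established procedure to which this warning does not extend.

Dissolve the ester in ethanol, for example at 100 mM, and blend it into the bacteria immediately before spreading. Begin at 50 µM relative to the agar, which requires 0.5 µL of stock per millilitre of agar. Basing the calculation on the lawn volume would deliver far too little. Match the solvent on control plates.

The preference for esters rests on few lipids, and the usual explanation, greater membrane permeability, remains an assumption. For a new lipid or phenotype, titrate the dose and test both forms together. Accept a negative result only after detecting the supplement or its products in washed animals.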